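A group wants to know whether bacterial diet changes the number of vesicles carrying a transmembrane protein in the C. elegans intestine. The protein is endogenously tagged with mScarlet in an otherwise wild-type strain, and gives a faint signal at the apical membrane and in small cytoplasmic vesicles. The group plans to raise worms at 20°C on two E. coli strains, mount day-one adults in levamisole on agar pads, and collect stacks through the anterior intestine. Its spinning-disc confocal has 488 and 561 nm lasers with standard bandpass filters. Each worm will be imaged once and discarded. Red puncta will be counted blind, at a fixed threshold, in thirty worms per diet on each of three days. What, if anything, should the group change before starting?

The tagged protein is made at its native level, so overexpression is not a concern, but its vesicles will be faint. It travels to the apical membrane, returns in endosomes and may end in lysosomes, where mScarlet can outlast its partner. Some puncta may therefore mark degraded protein, which limits the interpretation but still reflects its trafficking.

Mounting should add little trouble. Both diets get the same levamisole, and imaging each worm once avoids cumulative bleaching. Blind counting over three days deals reasonably with observer bias and daily variation.

The light reaching the camera is a bigger problem, because it need not come from mScarlet. A wild-type intestine is full of gut granules, lysosome-related organelles that fluoresce over a broad range. They are usually less troublesome in red than in green, and young adults help, but against a faint tag even modest emission through a standard bandpass filter could cross the threshold. They are also punctate and occupy the same cytoplasm as the vesicles.

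Follow the food and this becomes more than background. Bacterial metabolites are absorbed by these very cells, and can affect the contents and brightness of their granules. One diet could push more granules over a fixed threshold without changing a single tagged vesicle. That difference would survive blinding and could repeat on all three days.

The microscope already offers a way to separate them. Granules should generally be bright in green under 488 nm excitation, whereas mScarlet should contribute very little there. A mutant lacking granules would be a poorer remedy, because it alters the trafficking under study.

I would add a matched green image at every plane, taken after the red, and exclude puncta with granule-like green signal. Before the main experiment, set that rule and the red threshold using untagged worms raised on each diet, confirming that almost nothing is counted in either. The rest can stay. I am fairly confident that this addition is needed, although how much the diets alter autofluorescence remains unknown.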